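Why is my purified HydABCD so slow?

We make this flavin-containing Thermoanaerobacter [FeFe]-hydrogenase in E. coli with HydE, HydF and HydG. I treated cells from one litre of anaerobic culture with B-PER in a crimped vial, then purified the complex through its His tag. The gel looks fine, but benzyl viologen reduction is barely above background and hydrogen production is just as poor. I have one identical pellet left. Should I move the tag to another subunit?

Leave the tag alone and sonicate that last pellet. Your gel shows that the subunits were recovered, but it cannot show that they still work. After detergent lysis, an enzyme of this kind can be dozens of times less active than after sonication with DTT and FMN.

That is known for only one complex, and simpler hydrogenases such as CpI tolerate BugBuster. Nobody has separated detergent damage from oxidation or cofactor loss, so follow the whole procedure.

1. Gas all solutions to saturation with nitrogen, and flush the cells and everything made from them with argon. This can preserve activity without the crimped vial.
2. Take up the pellet in 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl and 25 mM imidazole, supplemented with 1 mM dithiothreitol (DTT), 2 mM flavin mononucleotide (FMN), lysozyme and DNase I.
3. Chill the tube in ice water so it stays below 10 °C. With the tip submerged and argon overhead, sonicate at about 20% amplitude for 5 seconds at a time, resting 5 seconds between bursts. Try 3–5 minutes of pulse time. That duration is untested, so take samples and finish when soluble protein stops increasing.
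4. Remove debris in sealed tubes at 4 °C and 20,000 × g for 20 minutes. Go directly to nickel resin equilibrated in FMN-free buffer of otherwise identical composition, and purify as before.
5. Assay both extract and eluate with benzyl viologen at 37 °C and 578 nm, comparing hydrogen-saturated with nitrogen-saturated buffer. Begin with about 20 µg of purified enzyme and express rates per milligram.
6. Repeat the hydrogen production assay with reduced methyl viologen. Activity with ferredoxin and NADH would need separate testing.

On your next culture, check the resin's tolerance of dithionite and run buffers with and without a fresh addition. Some [FeFe]-hydrogenases reportedly decay faster in its absence, although yours may not need it. Revisit the construct only if the sonicated material is also inactive.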